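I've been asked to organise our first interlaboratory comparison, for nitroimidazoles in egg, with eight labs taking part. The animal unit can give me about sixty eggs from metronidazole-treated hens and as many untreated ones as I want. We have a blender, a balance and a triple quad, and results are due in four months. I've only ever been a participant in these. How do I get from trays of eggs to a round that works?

I'd make one blank and two incurred materials, send them frozen and coded, and prove homogeneity and stability yourself. Sixty eggs give roughly 3 kg, which is plenty.

1. In the first two weeks, agree the analytes (metronidazole and hydroxymetronidazole), dates and scoring, and ask for each lab's sample size and quantification limit. Use ISO 13528 as your statistical guide.
2. Collect the treated eggs as they're laid, then pool, assay and freeze them that day, in portions you need thaw only once. A month in the fridge can remove more than half of both residues. Check the untreated ones are blank.
3. Dilute with blank egg to perhaps 3 and 10 µg/kg of the metabolite, checking that the parent remains measurable. Trial a small blend first. If the parent is too low, spike it and record that.
4. By week four, blend about 1.5 kg per material, blank first, keeping it cold, shaded and free of foam. Stir while filling about 60 pots with 20 g each, record the fill order and freeze at -20 °C or below.
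5. Analyse ten random pots per incurred material in duplicate, in random order. The between-pot standard deviation should be no more than 0.3 times your scoring standard deviation, for which 22% of the assigned value is customary. If it fails, reblend.
6. Hold reference pots at -80 °C if you can borrow space. Compare them with three pots after simulated transport and three kept at -20 °C until the closing date, since stability beyond a month frozen is less certain.
7. Ship on dry ice on a Monday around week eight, allowing four weeks. Tell labs to keep pots at -20 °C or below until the day of analysis, or storage losses could be scored as poor performance. Request arrival condition, storage temperature, analysis date, method, recovery correction and results in µg/kg.
8. Report under lab codes, with absolute z-scores up to 2 satisfactory and 3 or more unsatisfactory, and list false positives and negatives.

Eight results make a shaky consensus, so I'd seek an assigned value by isotope dilution from an independent reference laboratory. Otherwise use the median, with z′ scores to allow for its uncertainty. Keep spare pots frozen for replacements and future QC.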